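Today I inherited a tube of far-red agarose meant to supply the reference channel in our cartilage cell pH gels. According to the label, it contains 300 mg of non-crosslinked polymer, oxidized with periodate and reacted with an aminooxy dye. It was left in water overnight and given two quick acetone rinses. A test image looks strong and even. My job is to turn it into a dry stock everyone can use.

Even brightness says nothing about attachment. Only chain ends take the label, and after such light washing nearly all this fluorescence could be free dye. Water can leave some behind for weeks, however clean the washes appear.

I'll save a little as a positive control. The rest, shielded from light on a solvent-resistant filter, gets 200 mL water, 300 mL acetone and 10 mL DMSO. Then comes the crucial part: I'll dissolve it fully in 40 mL DMSO, precipitate with acetone, filter, rinse with 200 mL acetone and leave it overnight in 400 mL acetone. It is unclear how much dissolving and soaking each contribute, so both stay. Filtration, rinses of 100 mL water and 200 mL acetone, and two days of air-drying finish the job.

Before sharing it, I'll recast some and measure fluorescence recovery after photobleaching at several spots, for 500 seconds each and once for 1–2 hours. Intensity regained divided by intensity bleached away should stay at zero. Any real recovery means another round.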